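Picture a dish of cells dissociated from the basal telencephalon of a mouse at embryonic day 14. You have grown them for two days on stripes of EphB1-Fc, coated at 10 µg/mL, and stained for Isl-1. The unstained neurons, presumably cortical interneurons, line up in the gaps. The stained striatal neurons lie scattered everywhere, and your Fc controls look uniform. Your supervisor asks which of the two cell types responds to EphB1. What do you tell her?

Tell her that the interneurons do, and that the striatal neurons need another experiment. Halting a cell can take more protein than turning its neighbor away, so those tidy gaps cannot vouch for the dose.

Go fivefold higher. Cluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG, and run it beside 10 µg/mL with 30 µg/mL antibody. Give each an Fc control matched in molarity and antibody.

Now count somata, one cell type at a time, because pooled opposite responses can cancel. Divide by lane area, then divide the density on the stripes by the sum of the densities on and off. Controls should sit near 0.5. At the high dose, expect most striatal neurons on the stripes, with interneurons still keeping away.

Have they stopped there? Film them, since attraction or adhesion could give the same picture. And remember that the evidence behind these amounts is thin. Nobody has pinned down the threshold, so compare both doses with your own protein lot and surface.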